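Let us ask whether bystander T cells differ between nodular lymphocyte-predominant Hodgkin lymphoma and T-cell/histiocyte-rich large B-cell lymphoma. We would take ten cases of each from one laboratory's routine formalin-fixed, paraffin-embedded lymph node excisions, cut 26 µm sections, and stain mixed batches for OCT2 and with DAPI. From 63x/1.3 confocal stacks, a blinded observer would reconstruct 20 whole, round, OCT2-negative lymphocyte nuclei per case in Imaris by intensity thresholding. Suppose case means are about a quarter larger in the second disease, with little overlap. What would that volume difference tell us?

A confocal stack records the DAPI signal plane by plane, and thresholding turns it into a closed surface whose volume we can measure. A lymphocyte nucleus is roughly 6 to 7 µm across, so a 26 µm section holds plenty of whole ones. OCT2 marks the B cells, including the tumour cells, and choosing round lymphocyte nuclei among the rest gives us mostly T cells, leaving aside the larger oval or folded nuclei of histiocytes.

Fixation and paraffin embedding shrink nuclei, while optical blur and the threshold shift their apparent edges, so our volumes will differ from those in life. Could that create the difference? A quarter more volume means only about 8% more diameter, but the error would have to follow diagnosis across twenty cases. Both groups are the same kind of specimen from one laboratory, stained in mixed batches and measured blind. We can therefore expect these effects to move both groups similarly and add some scatter, leaving the comparison intact.

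With ten case means per group and little overlap, we would conclude that bystander T cells have larger nuclei in T-cell/histiocyte-rich large B-cell lymphoma. Because lymphocyte nuclei enlarge and their chromatin loosens on activation, this would fit a more activated infiltrate or a different mixture of T-cell subsets, although volume does not distinguish the two. The diseases would thus differ measurably in their reactive T cells.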